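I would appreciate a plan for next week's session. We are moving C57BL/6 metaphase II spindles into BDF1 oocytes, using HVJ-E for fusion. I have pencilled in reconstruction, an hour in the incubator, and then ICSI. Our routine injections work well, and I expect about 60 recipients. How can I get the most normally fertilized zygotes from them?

Move ICSI to the start, while the recipients are intact. Transfer can activate eggs even with HVJ-E, so your incubator hour could let meiosis resume without sperm.

Inject a few eggs away from their spindles and place them straight into 2.5 µM cytochalasin B for 5–10 minutes. Exchange spindles immediately, giving half of each karyoplast 40–60 seconds in HVJ-E and pressing it against the egg for 3–5 minutes. Wash thoroughly.

Normal fertilization can stay near your ICSI-only rate. Laboratories report mixed outcomes, so try both orders alongside ICSI controls at matched egg age.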